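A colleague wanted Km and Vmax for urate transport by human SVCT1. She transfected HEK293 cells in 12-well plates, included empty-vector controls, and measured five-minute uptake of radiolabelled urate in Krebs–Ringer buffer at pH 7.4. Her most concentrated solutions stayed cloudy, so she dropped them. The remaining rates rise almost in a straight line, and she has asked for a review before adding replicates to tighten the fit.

More replicates will help little, because points far below Km define only Vmax/Km. She needs millimolar urate, and she can dissolve it at pH 10.

She should expect SVCT1 to take up urate about as well there as at pH 7.4 over five minutes. A paper estimate suggests otherwise: half the urate becomes dianion, and an allowance for cell stress brings the forecast to roughly 40%. That can be more than twofold too low. It assumes that uptake tracks the bulk monoanion and that alkali must hurt because acid does, and neither assumption is safe. The tolerance is unexplained and rests on limited data, so she should confirm it first.

1. Prepare sodium-matched Krebs–Ringer buffers at pH 7.4 and pH 10. Use 20 mM CAPS for the latter, but do not rely on it to buffer the former.
2. Check that five minutes lies within the linear phase, then measure uptake of 10 µM labelled urate in both buffers.
3. Divide cellular counts per milligram of protein per minute by counts per microlitre of medium to obtain clearance. Subtract the empty-vector value at each pH.
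4. Estimate the alkaline-to-neutral ratio with a confidence interval. If it is near one and the cells are intact, run the series at pH 10 up to 1.5 mM. Otherwise, report neutral clearance over the soluble range.
5. Multiply net clearance by concentration, S, and fit v = Vmax × S/(Km + S). The human Km lies near the top of this range, so expect a wide interval.
6. Label the constants as pH 10 values, since matching tracer uptake establishes only a similar Vmax/Km.

Her physiological and inhibition experiments should stay at pH 7.4. These should include urate against ascorbate uptake as a cross-check, because inhibition there can be stronger than the alkaline Km implies.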